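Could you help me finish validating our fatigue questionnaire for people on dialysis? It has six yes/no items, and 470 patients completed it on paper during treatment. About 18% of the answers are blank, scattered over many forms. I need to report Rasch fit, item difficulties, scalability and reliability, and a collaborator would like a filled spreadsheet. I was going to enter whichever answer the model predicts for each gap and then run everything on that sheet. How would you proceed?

Answers like these arise partly by chance. A patient with fatigue θ endorses an item of difficulty δ with probability p = 1/(1 + exp(δ − θ)), so among patients with p = 0.7, about three in ten still say no. Your plan would give them all yes. Refitting cannot absorb that, and Q1, which compares observed and expected item counts within score groups, could reject a correct model roughly half the time, even if every omission was accidental. I would do the following.

1. Keep the blanks and fit all observed answers by marginal maximum likelihood. This matters most. Run Q1, and calculate scalability H from pairwise tables. With random omissions, expect nearly unbiased parameters, somewhat lower reliability and a modest excess of false rejections.
2. For your collaborator, estimate θ and δ, calculate p for each gap, and enter yes when a uniform random number between 0 and 1 falls below p. Do this only for patients with at least four answers, retaining the others' incomplete records. Publish difficulties from step 1, since even random filling distorts their spread.
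3. Repeat Q1 on fully answered forms as a cross-check. Distrust their parameter estimates, because exhausted patients may skip more, and your data cannot exclude that.
4. Before dropping an item, simulate many datasets from your fitted model. Delete answers at your observed rates, both randomly and more often at one end of the trait, here high fatigue. Rerun everything, comparing rejection rate, H, reliability, latent variance and difficulty spread with the undeleted results.

Avoid substituting each patient's rounded mean, which can pass Q1 while inflating variance, H and reliability. Draws from logistic regressions on other items can also cause excess rejection.

The evidence is narrow and does not cover multiple imputation, so rely on step 4 for magnitudes. If skipping depends on fatigue, none of these options may get every index right at 18% missing.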